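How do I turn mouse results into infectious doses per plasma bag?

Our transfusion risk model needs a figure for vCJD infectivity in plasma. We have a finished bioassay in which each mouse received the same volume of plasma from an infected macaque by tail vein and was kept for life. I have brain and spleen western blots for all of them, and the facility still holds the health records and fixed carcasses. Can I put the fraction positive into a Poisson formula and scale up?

The formula is titre = −ln(1 − p)/v, where p is the fraction infected and v is the volume injected. Your blots may make p much too small, though. After intravenous plasma, abnormal prion protein (PrP) can be detectable only by spinal cord immunohistochemistry, even in healthy old mice. Sick mice can also carry transmissible disease with no detectable abnormal PrP.

Retrieve the carcasses, including age-matched controls given uninfected plasma. Immunostain cervical, thoracic and lumbar cord and any remaining brain and spleen, validating the stain on positive and aged negative cord. Have vacuolation scored blind against the controls.

Then calculate p three times: from blot positives, from all mice with abnormal PrP anywhere, and from those plus suspected cases with unexplained neurological signs or lesions alone. Otherwise negative mice without usable cord are indeterminate, so try counting them both ways.

Multiply each titre and its confidence limits by bag volume and run the model on all three. These remain mouse infectious doses, and whether people develop the atypical forms is unknown.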